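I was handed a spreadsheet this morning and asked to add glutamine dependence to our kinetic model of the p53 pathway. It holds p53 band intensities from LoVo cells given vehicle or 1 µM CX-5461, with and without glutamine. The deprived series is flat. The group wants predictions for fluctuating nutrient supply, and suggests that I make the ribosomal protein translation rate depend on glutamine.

That term could fit while encoding the wrong mechanism, since uL5 and uL18 synthesis persists without glutamine. What I lack is evidence that pre-rRNA ever dropped, and at 1 µM it may well not have. I'll request an eight-hour dose series up to 10 µM in both media, with pre-rRNA and p53 each scaled to the matching vehicle. If both responses return at the upper end, as they can, I'll put glutamine dependence in the drug's effect on pre-rRNA, fitting the shift instead of assuming tenfold. Only depletion without p53 induction would make me add a downstream block.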